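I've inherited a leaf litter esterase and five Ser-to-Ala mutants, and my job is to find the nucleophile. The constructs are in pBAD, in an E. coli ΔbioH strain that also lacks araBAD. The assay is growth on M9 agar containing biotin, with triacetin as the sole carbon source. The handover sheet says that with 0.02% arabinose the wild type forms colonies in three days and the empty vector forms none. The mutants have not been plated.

Is there any reason not to induce? Induction misleads when cells need only a trace of the enzyme's product, as when an esterase has to support biotin synthesis in a ΔbioH host. A large amount of nearly inactive protein can then meet the demand, and a catalytic mutant passes for normal.

My host is ΔbioH, but these plates supply biotin. What the esterase has to deliver here is all of the cell's carbon and energy. That takes high flux, and a trickle of residual hydrolysis won't build a normal colony. The cause of the masking is absent, so I'll induce as the sheet says and read growth in the ordinary way.

1. I'll pour the established triacetin plates with biotin, antibiotic, and 0.02% arabinose. The host cannot catabolize arabinose, so the inducer won't feed it.
2. I'll pour matching plates with 0.2% glycerol in place of triacetin. These will show whether each strain is viable while making its protein.
3. I'll wash the cells in M9 salts to remove leftover nutrients, then streak similar amounts of the five mutants, the wild type, and the empty vector on both media.
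4. After three days, I'll check that everything grows on glycerol, and that the wild type grows on triacetin while the vector does not.
5. I'll then score the mutants. One that grows like the wild type on triacetin probably still has its nucleophile. One that grows on glycerol but fails on triacetin is my candidate.
6. A substitution can also destabilize a protein, so I'll check that each candidate is soluble, purify it, and compare its activity with the wild type's across a dilution series.

The existing recipe suits the question, and I can pour the plates this afternoon.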